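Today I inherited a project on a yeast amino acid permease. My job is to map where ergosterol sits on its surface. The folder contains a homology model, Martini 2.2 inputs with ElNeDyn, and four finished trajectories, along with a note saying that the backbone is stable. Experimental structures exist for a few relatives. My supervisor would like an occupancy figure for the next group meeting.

I could just count contacts, but what does a stable backbone guarantee? The network enforces that anyway. An aromatic ring could still have swung from the core into the lipid, changing a groove in all four runs. I only know of evidence for that in monoamine transporters, so I should test before assuming anything.

First I'll list the bulky residues around each groove. For each, I'll plot the distance from its outermost bead to a core backbone bead, marking the value in the mapped starting model. Any lasting outward departure gets flagged, and I'll compare occupancy in inward and outward frames.

My weak point is the reference, since a homology model can have the wrong rotamer. I'll want the relatives' structures and an atomistic run to agree on inward before I call a flip artificial.

If they do, and binding changes or inward frames are too few, I'll restart with that residue inward and its distance harmonically restrained through production. I'll begin at k ≈ RT/σ², taking σ from the atomistic spread, and tune only for orientation. The figure will show both versions.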